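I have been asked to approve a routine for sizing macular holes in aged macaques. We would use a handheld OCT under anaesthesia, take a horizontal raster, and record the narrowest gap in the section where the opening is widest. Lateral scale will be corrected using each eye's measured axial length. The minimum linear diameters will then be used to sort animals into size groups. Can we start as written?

My first thought is magnification in a smaller eye, but the axial length correction deals with that. I am less comfortable that every slice has the same orientation. If an opening is oval and free to point anywhere, parallel slices generally cut across something shorter than its long axis. Packing them closer helps to find the centre, but does nothing about the angle.

In people, about three quarters of macular holes are widest away from horizontal, and standard rasters read roughly 13% low. I don't know how oval macaque holes are, so here this is a suspicion. If it holds, I would undersize them and put animals just beneath a boundary in the wrong group. I cannot borrow the human correction for another species and instrument.

What I need is the narrowest gap within the widest meridian. Before approving the routine, I will add about 24 radial sections in the first animals, centring manually and rejecting decentred sets, which can exaggerate ovality. In a 1:1 µm display, I will measure the waist in the widest meridian and divide the perpendicular gap by it. Ratios near one, with matching raster readings, would support the original plan. If the ratios are clearly lower and the long axes vary, we will size every hole radially.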